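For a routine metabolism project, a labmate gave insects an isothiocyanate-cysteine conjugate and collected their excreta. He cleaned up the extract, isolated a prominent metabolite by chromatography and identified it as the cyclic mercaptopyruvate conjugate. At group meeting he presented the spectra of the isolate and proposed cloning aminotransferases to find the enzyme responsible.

Cloning is premature, because purification itself can generate this compound from a 4-amino precursor whose cysteine nitrogen was never removed. He should first examine fresh crude extract by reversed-phase LC-MS for an earlier peak that is 0.984 Da lighter. Next he should supply the [¹³C₃,¹⁵N]cysteine conjugate. If the lighter compound moves up four daltons and his isolate three, the nitrogen was retained, and enzymes that oxidize amino groups become the first candidates. Support comes from just one beetle species and one isothiocyanate, and parallel transamination remains possible.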